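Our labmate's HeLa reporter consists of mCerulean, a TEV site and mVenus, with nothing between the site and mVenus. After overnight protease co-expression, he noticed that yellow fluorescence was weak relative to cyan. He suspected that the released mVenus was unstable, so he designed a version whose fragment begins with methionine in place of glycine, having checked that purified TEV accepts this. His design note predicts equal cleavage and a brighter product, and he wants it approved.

The prediction of equal cleavage is unsafe. Folded mVenus probably shields the site, so the original may already be cut slowly, and any further penalty will show in the endpoint.

He should first compute R = E(with protease)/E(without protease) from single-cell FRET efficiencies, corrected for bleed-through and direct acceptor excitation. If R is large, scattered and still falling as protease plasmid increases, much remains uncut. Under first-order cleavage, a variant with relative rate f leaves R^f. Taking f as very roughly 0.1 for methionine, an R of one half becomes more than 0.9, leaving hardly any fragment to stabilize.

I recommend retaining glycine and following it with about ten residues of charged spacer, for example a FLAG epitope. This can both finish cleavage and preserve the acceptor. He should compare constructs at a matched subsaturating dose and look for R near zero, tight scatter and a calibrated donor-to-acceptor ratio near one with modest protease. The degradation explanation is tentative, and he can test it by adding a proteasome inhibitor to the original.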